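Does a vanished signal mean a vanished target? Cell biologists use antithrombin to detect a particular sulfate modification on cell-surface sugars. Deleting one enzyme can abolish that binding while most of the modification remains, because antithrombin recognizes only some of the structures carrying it.

A selective probe cannot establish that a whole class is missing.

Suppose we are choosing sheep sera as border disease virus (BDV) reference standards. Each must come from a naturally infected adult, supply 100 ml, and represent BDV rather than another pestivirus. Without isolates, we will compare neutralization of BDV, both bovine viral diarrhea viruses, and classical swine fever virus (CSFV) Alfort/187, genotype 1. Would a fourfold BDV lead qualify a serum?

Here too, one probe is expected to exclude a varied class.

| Role | Cells | Sera |
|---|---|---|
| Probe | Antithrombin | Alfort/187 |
| Overlooked | Other sulfated structures | Antibodies to CSFV relatives |
| False inference | Modification gone | Infection was BDV |

A mislabeled standard could result.

**Point to learn:** CSFV needs more than one representative. Sera against a CSFV-related ovine pestivirus can neutralize genotype 1 more weakly than BDV while neutralizing genotype 2 strongly, possibly because surface epitopes vary. The evidence covers just one isolate.

**What to do:** Screen from the start with genotype 2 strains Diepholz and Catalonia01 as well, and ideally the ovine virus. Take each species' highest endpoint titer. Accept a serum as probable BDV only if BDV still leads fourfold, and refer CSFV leads to the veterinary authority.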